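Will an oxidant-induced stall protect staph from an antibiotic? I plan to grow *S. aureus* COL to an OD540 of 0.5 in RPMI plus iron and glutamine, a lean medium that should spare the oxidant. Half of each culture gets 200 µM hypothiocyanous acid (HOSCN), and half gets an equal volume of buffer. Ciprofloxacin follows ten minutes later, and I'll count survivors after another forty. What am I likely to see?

The usual objection is that adding a dilute stock thins the culture and mimics inhibition, but your buffer control is diluted equally.

The weak link is the assumption that a simpler medium makes a reactive compound hit harder. Cells raised on different nutrients can have different defences, and even a defined mixture may react in ways you haven't counted. Only a measured response tells you the net effect.

Your experiment needs one arrested culture and one growing culture, and in RPMI you should expect two growing ones. If their survival is similar, you could conclude that stalling gives no protection without ever having stalled anything. If it differs, you couldn't credit arrest, because HOSCN might change gene expression while growth carries on.

Oddly, and for reasons not yet established, broth is where COL is more sensitive. Doses of about 135–250 µM hold it back for 60–120 minutes in LB, while the top of that range hardly affects growth in supplemented RPMI. You would probably need at least twice the LB dose there, which is hard to reach with enzymatically made stocks.

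Move to LB and first try about 175 µM without antibiotic, reading OD for four hours. Check that the delay outlasts your full fifty minutes and that HOSCN alone doesn't lower viable counts. Add the ciprofloxacin once both conditions are met.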